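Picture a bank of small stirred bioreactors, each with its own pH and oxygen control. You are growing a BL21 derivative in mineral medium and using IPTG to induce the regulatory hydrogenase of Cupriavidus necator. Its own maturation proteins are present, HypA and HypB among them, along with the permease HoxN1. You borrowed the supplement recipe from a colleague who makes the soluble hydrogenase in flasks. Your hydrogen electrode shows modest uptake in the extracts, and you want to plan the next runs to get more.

Spend those runs on a nickel series. Your colleague's recipe may be excellent, because the soluble enzyme in M9 autoinduction is satisfied by 1 µM, permease or no permease. Give it 25 to 100 µM and activity stays level or drops. Your enzyme, under your conditions, can go on gaining up to 100 µM, even with HoxN1. Is that down to the protein, the medium or the induction? All three differ, and we don't know.

Begin by working out the minimum. Divide the yield in milligrams per liter by the mass in kilodaltons per nickel site, and you have micromolar nickel. Suppose you expect 20 mg/L at about 90 kDa per site. That comes to roughly 0.2 µM. It is tempting to conclude that 1 µM is plenty, but the cells take up only part of what you add.

Next, look over your genes. You have both insertion proteins and a transporter, so keep them. With the soluble enzyme, extra metal only partly makes up for losing HypA and HypB, and it won't buy the improvement a permease brings.

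Now comes the step that decides the matter. Run 0, 0.3, 1, 5, 25, 100 and 500 µM nickel chloride, three independent cultures each, spread over several runs if necessary. Hold feeding, temperature and IPTG constant. Follow growth, which you should expect to suffer at the top dose, and sample at several times so that you can compare matching harvests.

Then prepare every extract the same way, measure hydrogen uptake with an acceptor such as methylene blue, and divide the rate by the milligrams of protein. Plot that against dose, and take the smallest dose that reaches the top of the curve.

Please don't simply memorize 100. That figure has little replication behind it, and laboratories get mixed results, so let your own reactors confirm it.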